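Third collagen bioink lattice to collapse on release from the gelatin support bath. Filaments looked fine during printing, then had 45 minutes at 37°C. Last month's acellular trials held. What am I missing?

Assuming cells are the main change, my bet is that adding them dilutes the collagen or shifts its pH enough to weaken gelation. The bath holds even ungelled ink in shape, so good filaments tell you little about strength. I'd work through these in order:

- The suspension may be diluting the ink. One part cells to two parts ink removes a third of the concentration and considerably more stiffness. Keep cells to a tenth of the volume and match last month's final concentration.
- Neutralization or handling may have changed. If the acellular ink was acidic and this one is neutralized, it can start gelling in the syringe, giving layers that never fuse. Confirm pH 7.2 to 7.4, keep it near 4°C and print promptly.
- Something may be coming in with the cells. Collagenase, other dissociation reagents or gradient medium can compromise the gel, so wash twice and drain the pellet well. If you add iodixanol (OptiPrep) to keep cells suspended, try leaving it out, since a few percent can stop collagen forming fibrils.
- The bath may melt before this ink sets. Hold the print at room temperature for 20 to 30 minutes, then give it an hour at 37°C. Check the bath's pH too, especially if it is a new batch.

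For the quickest diagnosis, make up the original ink, ink with cell-free medium at your usual ratio, and ink with cells. Print a small lattice of each in the same bath, and set a drop of each neutralized ink in a dish. If medium alone causes failure, it is dilution or buffering. If only the cellular ink fails, suspect carryover or cell density. Firm drops with failed prints point to the bath or layer fusion.

Release by exchanging half the liquid at a time with warm medium, keeping the lattice submerged, because surface tension can flatten a sound print. If it still sags, raise the collagen concentration or add a perimeter wall and shorten the spans.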